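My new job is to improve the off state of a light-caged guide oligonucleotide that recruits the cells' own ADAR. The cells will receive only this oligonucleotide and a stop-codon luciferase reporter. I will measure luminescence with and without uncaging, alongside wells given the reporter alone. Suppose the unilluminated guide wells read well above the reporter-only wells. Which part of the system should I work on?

Most people would start with the guide and its caging, and that is right here. I would hesitate if we were transiently overexpressing a hyperactive deaminase such as ADAR2 E488Q/T490A, which restores some reporter signal without a guide. Then I would test the deaminase-bearing construct unguided before redesigning anything. But we add no enzyme, and whatever the cells' own ADAR does unaided is already in my reporter-only baseline. The excess comes with the oligonucleotide. I'll go ahead and compare guide and caging designs, reading each with and without illumination.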